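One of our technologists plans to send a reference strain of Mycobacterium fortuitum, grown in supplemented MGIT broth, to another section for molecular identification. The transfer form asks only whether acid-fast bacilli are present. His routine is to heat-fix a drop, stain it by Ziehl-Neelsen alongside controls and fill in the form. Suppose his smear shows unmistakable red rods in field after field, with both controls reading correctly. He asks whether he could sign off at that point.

The natural first move is to read the heat-fixed slide and record what it shows, and here that is the right one.

There is reason for caution with heat-only broth smears when they look empty or when the number of bacilli matters. Heat holds them on the glass poorly, so counts run low and positive cultures can be called negative. In those circumstances, UV-C after heating leaves many more bacilli to be seen. But in the case he describes, the rods are already obvious, and the form asks for presence alone. Keeping more of them on the slide would produce the same answer.

His routine therefore needs only its ordinary steps.

1. He should match the identifiers on the tube, slide and form.
2. He should spread and air-dry the drop, heat-fix it according to the bench procedure and stain it with the controls, handling the slide as potentially viable throughout.
3. He should read the controls first. The positive shows that the stain worked, and the negative guards against poor decolorization or contaminated reagents.
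4. Under oil immersion, he should satisfy himself that the red objects have the shape of bacilli and are not stain deposits or scratches. Unmistakable rods across many fields meet that standard.
5. He should enter "acid-fast bacilli present" and forward the culture in the usual packaging.

The entry should stay within what was asked. The smear cannot name the species, which is the receiving section's job, and its density should not be offered as a measure of how much is growing in the tube. Nor would this result justify trusting a blank heat-only smear from some other culture.

With clear rods and valid controls, a repeat slide or extra fixation would only delay the transfer. He should sign the form as positive and send the culture on.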